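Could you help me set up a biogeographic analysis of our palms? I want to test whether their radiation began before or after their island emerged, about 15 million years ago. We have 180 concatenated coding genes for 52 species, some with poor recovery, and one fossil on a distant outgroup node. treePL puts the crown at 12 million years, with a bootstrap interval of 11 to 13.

Usually one would reconstruct ranges on those dated bootstraps, but they all inherit one alignment and filter. Processing can shift relative branch lengths, and hence ages, by tens of percent with relationships unchanged. That could carry your crown past 15 million years.

First build nucleotide and codon-aware alignments, filtering each at 15%, 50% and 80% of genes per sample while keeping node-defining taxa. With the fossil fixed, redo branch lengths, smoothing cross-validation and bootstrap dating for all six. Run your test on each and report the spread. If it straddles emergence, the order is unresolved.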